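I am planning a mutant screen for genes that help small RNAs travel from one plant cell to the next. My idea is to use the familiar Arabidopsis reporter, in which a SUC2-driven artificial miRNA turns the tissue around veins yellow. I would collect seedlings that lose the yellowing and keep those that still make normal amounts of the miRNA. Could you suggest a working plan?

Vein yellowing partly records RNA delivered by the phloem, which it enters mainly through primary plasmodesmata. Real cell-to-cell mutants can therefore stay yellow.

Make your miRNA in the epidermis using ATML1, so that it has to cross secondary plasmodesmata to bleach anything visibly. Collect seedlings with somewhat greener blades, preferably still silenced in the epidermis. Before dropping those with less miRNA, divide mesophyll abundance by epidermal abundance, and keep any that fall below the parent.

The advantage rests on few mutants, so test your hits in both reporters.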